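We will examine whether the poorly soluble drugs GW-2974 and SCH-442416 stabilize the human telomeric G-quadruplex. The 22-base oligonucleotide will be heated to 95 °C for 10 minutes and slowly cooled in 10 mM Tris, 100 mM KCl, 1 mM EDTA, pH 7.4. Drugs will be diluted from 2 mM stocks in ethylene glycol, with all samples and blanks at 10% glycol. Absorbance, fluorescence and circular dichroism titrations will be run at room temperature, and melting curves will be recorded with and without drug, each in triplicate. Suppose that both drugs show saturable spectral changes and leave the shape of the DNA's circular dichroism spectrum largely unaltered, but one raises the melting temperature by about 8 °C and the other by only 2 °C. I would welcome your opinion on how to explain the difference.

A melting shift measures how much a drug favours folded over unfolded DNA near the melting temperature. The room-temperature titrations report changes in a chromophore's environment, and they can saturate for either weak or strong stabilizers. Unchanged circular dichroism suggests that the fold is retained, but would also be seen with no binding.

One concern is that poorly soluble drugs can aggregate or settle, giving spectral changes that level off without any DNA interaction. A nonbinder could therefore give a plausible titration, although its melting shift should be about zero. Drug absorbance or scattering that changes on heating could also distort an ultraviolet melting curve. This could plausibly contribute a degree or two, but is unlikely to create a clean 8 °C displacement. Glycol effects and the fall in Tris pH on heating are shared with the drug-free samples and should largely cancel.

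The size of the difference is readily explained by binding. Assuming a rough unfolding enthalpy of 200 kJ/mol and melting near 340 K, shifts of 8 and 2 °C correspond to about 4.7 and 1.2 kJ/mol of stabilization. For one site present only on folded DNA, that requires roughly an eightfold difference in affinity multiplied by free drug concentration. Saturation at room temperature is compatible with this, since binding can weaken substantially on heating.

The likeliest explanation is that the 8 °C drug binds the folded quadruplex more strongly or more preferentially at melting temperatures, while the other is a marginal stabilizer, with neither greatly changing the topology. The shifts alone do not establish different binding modes or rank room-temperature affinities. Melting curves followed by circular dichroism at several drug concentrations, together with a measurement of dissolved drug, would show whether the smaller shift reflects weaker binding or limited solubility.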